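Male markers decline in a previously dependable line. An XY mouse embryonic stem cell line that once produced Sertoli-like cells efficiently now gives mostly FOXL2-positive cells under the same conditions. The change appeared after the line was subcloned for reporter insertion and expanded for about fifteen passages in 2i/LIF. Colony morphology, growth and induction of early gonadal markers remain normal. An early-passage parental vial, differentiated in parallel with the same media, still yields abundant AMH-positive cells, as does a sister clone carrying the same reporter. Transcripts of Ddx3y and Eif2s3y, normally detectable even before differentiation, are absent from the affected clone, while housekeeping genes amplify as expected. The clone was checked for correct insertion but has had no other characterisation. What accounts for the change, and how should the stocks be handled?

The clone has almost certainly lost its Y chromosome and become XO, a common event in subcloned mouse ESCs. Without Sry, gonadal progenitors still form but become granulosa-like.

- Confirm by genomic PCR for Sry, Ddx3y and a long-arm marker such as Ssty, with parental and female controls. Y FISH or karyotyping will distinguish complete loss from a deletion.
- Withdraw the clone from male differentiation and review data obtained with it. The loss is irreversible, although it may be a useful XO control.
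- Bank the sister clone after checking chromosome count and Y retention by FISH or copy-number PCR, since ordinary PCR misses mosaicism. Retarget early parental cells if it fails.
- Limit time in 2i, keep within about ten passages of the bank, and recheck after every cloning step.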